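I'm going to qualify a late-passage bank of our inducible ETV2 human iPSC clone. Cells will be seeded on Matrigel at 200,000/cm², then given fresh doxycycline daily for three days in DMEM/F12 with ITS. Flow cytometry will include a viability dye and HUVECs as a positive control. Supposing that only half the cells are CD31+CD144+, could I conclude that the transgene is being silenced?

You would be judging a genetic switch by an outcome several steps downstream, under a single culture condition. A working switch can give poor conversion in unfavourable surroundings, and an endpoint stain looks the same whichever is at fault.

Your HUVECs vouch for the staining, but nothing vouches for the medium, and ITS supplies insulin. That could pull the percentage down and lead you to condemn a sound bank, so silencing wouldn't follow.

Purity after ETV2 induction can range from over 90% in plain DMEM/F12 to about 30% in LaSR, and simply adding insulin to the plain base can reduce it. The mechanism is unresolved, and not every lab finds the same thing, so test it with these cells.

Keep your density, and confirm that the wells are nearly confluent before induction. Give matched wells DMEM/F12 and 1 µg/mL doxycycline, with or without ITS, and stain on day 3. Expect the unsupplemented wells to lose cells, which expansion after replating can replace. If they reach 90% or more, the bank converts well and you should drop ITS from induction. Pursue silencing only if purity stays low in a dense, unsupplemented culture.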